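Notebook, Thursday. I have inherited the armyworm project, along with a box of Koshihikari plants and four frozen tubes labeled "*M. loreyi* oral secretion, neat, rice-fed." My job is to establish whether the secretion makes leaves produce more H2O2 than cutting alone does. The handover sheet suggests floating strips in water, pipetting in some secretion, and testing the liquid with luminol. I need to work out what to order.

The word that matters is "neat." Whatever I put on the strips will travel into the luminol reaction, and unprocessed *M. loreyi* secretion cuts light output even at 1:500. I could trigger a perfectly good burst and record a flat line.

Could I just use less? I would be thinning out the elicitor too. Heating is a poor bet, since the interference seems to come from small molecules. So I need dialysis tubing with a 3.5 kDa cut-off.

I'll clear the debris, dialyze overnight with several changes of cold water, and keep the bag's contents. Rested strips will get that at 1:100, adjusted for any volume gained. I'll take a baseline and return at one, three and five hours, with water-treated strips showing the effect of cutting.

The inhibitor hasn't been identified, so I'll first check without leaves that 2 µM H2O2 adds about as much light in my diluted preparation as in water. My report must also say that small elicitors may have left the bag.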